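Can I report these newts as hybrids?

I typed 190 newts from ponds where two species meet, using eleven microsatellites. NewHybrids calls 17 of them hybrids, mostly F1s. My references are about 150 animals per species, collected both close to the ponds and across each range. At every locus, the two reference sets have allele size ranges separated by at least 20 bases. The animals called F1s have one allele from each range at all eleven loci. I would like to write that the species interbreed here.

Best answer: Yes, go ahead and report them.

A minority of hybrid calls from a panel this small often deserves suspicion. Repeated mutation can give two species alleles of the same length, and a pure animal that happens to carry several can look admixed. Where alleles are shared like that, you would want simulated error rates, agreement between programs and ideally SNPs before believing in any hybrids.

Your allele ranges, however, do not overlap at any locus, and you established that with large references from near and far. The markers are demonstrably diagnostic. Chance sharing cannot give a pure newt an allele of the other species at all eleven loci, whereas having one parent of each species does exactly that.

Check convergence as usual, then report the assignments, their posterior probabilities and the hybrid proportion with a confidence interval. Include a table of the reference allele ranges. Eleven loci give limited resolution among later generations, so leave the class open for any animal whose probability is split. Your conclusion that the species interbreed stands.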